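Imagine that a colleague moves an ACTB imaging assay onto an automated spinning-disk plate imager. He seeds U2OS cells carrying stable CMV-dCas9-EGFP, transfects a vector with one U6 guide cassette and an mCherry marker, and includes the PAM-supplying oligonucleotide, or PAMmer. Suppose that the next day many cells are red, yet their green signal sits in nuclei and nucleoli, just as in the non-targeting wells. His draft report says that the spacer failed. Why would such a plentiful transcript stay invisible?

The report goes beyond the evidence. In these cells, a usable spacer expressed from one cassette can produce exactly this picture, whichever microscope records it. Guide dose can limit the movement of dCas9 into the cytoplasm. As cassettes are added, the cytoplasm-to-nucleus ratio rises and nucleolar fluorescence falls.

The reason is less settled than the effect. Most likely, too little dCas9 is loaded to label the transcript. Additional guide might also release the protein from nucleoli without its binding ACTB, so a shift alone would not prove targeting.

He should rebuild the marked vector with three or six tandem cassettes, accepting the trouble of cloning repeats. Six is not an established optimum. The new vector and the old one should each be run with PAMmer against a copy-matched non-targeting vector, keeping total DNA equal. At 24 hours, the imager should report both the ratio and absolute cytoplasmic intensity for red cells.

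A rise beyond the control needs smFISH confirmation. If nothing rises, he should examine delivery, PAMmer, spacer and dCas9 level. For now, he should withdraw the verdict and retain the spacer.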